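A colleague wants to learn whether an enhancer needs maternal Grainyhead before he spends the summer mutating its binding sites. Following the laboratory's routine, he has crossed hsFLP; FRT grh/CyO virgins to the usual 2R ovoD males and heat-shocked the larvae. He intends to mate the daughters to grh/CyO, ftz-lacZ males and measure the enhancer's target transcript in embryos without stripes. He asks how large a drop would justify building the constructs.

Any threshold offered now would assume embryos he will not get. That ovoD chromosome is lethal over grh, probably because its insertion disrupts the gene. He should restart with ubi-GFP on the matching FRT chromosome, heat-shock the larvae, mate grh/GFP daughters to non-GFP males, and hand-pick dark embryos before fixing. These come from mutant germlines and will be few. Wild-type fathers suffice for his maternal question. If he keeps the heterozygous fathers, absent stripes cannot identify zygotic nulls, since ftz-lacZ may go undetected without maternal Grh.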